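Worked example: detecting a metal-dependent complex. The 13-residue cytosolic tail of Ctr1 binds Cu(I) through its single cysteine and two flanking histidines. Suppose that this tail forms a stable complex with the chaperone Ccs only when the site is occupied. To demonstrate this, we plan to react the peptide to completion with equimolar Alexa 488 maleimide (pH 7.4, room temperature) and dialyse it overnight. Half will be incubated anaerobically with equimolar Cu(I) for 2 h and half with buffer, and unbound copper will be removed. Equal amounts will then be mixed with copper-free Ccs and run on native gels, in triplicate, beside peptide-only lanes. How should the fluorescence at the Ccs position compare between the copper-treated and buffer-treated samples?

Fluorescence at the Ccs position reports dye that migrates there. It measures the proposed complex only if the labelled peptide can still bind copper, so the first question is where the dye attaches.

At pH 7.4, a maleimide reacts preferentially with thiols, and this peptide has just one. Complete reaction converts that cysteine to a stable thioether before any copper is added. The thiolate is the principal ligand for soft Cu(I), and a thioether is a much weaker donor. The two histidines may retain some affinity, but they would have to hold copper through the clean-up and also reproduce the site that Ccs recognises, which is unlikely. Any residual unlabelled peptide could bind normally but would be invisible.

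The bulk of the dye might also disturb such a short peptide. Attached at a distant position, it would probably be tolerable. Here the decisive change is loss of the ligand, which even a tiny maleimide would cause.

Some fluorescence could still appear at the Ccs position through nonspecific sticking or comigration of free peptide. The peptide-only lanes would reveal comigration, and neither effect should depend much on copper pretreatment. The gel would therefore look essentially the same whether or not the natural complex exists.

The copper-treated and buffer-treated samples should show similar, near-background fluorescence at the Ccs position, even though the supposed interaction is real. To demonstrate it, the peptide should be synthesised with the dye on its N-terminus, through a short spacer, leaving the cysteine free and reduced. Copper loading should be confirmed after clean-up, and mixing and electrophoresis should avoid oxygen and chelators as far as practical. With that peptide, the copper-treated sample should give the stronger band.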